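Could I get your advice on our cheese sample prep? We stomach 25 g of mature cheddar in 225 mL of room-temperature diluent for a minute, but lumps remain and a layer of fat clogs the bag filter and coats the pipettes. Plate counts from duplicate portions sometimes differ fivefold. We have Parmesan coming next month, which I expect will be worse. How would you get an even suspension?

Switch to 2% trisodium citrate, about pH 7.5, prewarmed to 45 °C. Citrate binds the calcium holding the casein together, while the warmth melts the fat so it disperses. Uneven dispersion is the likeliest cause of your fivefold differences.

Grate the cheese aseptically, add 25 g to 225 mL and stomach for two minutes, with another minute if lumps remain. Use a plain bag if the filter still clogs. Pipette promptly from mid-depth, before the fat rises, and keep the next dilution blanks around 40 °C so it doesn't set on the pipettes. Don't exceed 45 °C, and plate within 45 minutes.

For Parmesan, grate finely and soak for five minutes in the warm citrate before stomaching. If it still resists, use a sterile rotary blender for one to two minutes, watching the temperature. Tiny hard white specks are usually tyrosine crystals and needn't dissolve.

To check the fix, run two dilution series from each of two portions. Disagreement within a bag points to mixing or pipetting. Disagreement only between bags means the organisms are patchy, so grate and mix 100 to 200 g from several places before weighing. Counts may rise as clumps break up.

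Citrate is for your plate counts; for pathogen detection, keep the specified enrichment broth.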